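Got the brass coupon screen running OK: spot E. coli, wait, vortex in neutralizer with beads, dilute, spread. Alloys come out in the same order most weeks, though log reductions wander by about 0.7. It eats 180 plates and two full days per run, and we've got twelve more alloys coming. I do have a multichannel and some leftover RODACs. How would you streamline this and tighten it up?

I'd keep the bead recovery, dilute in 96-well plates and switch to drop plating. That should take you from 180 plates to about 30.

Put 180 µL of diluent in each well and transfer 20 µL down the series, mixing well and changing tips each step. Spot 10 µL of six dilutions in triplicate on well-dried agar, two coupons per square plate. Count spots with 3 to 30 colonies, incubating overnight at 30 °C so they don't merge. Drops are less sensitive, so also spread 100 to 200 µL of neat eluate for the strongest alloys. Run both methods on one set of eluates before switching.

Since the ranking holds, the wander is probably a day effect shared by all the coupons. I'd tackle it in this order:

- Control drying, which strongly affects kill. Spread a fixed volume over a fixed area and use a closed box at constant temperature. Saturated magnesium nitrate holds humidity near 53%.
- Standardize the cells. Use the same culture age, wash off the broth and adjust to a fixed OD.
- Prepare coupons identically, with the same abrasion, degreasing and delay before use. Use separate abrasives for each alloy.
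- Stagger inoculations by 30 to 60 seconds so every exposure is equal, and plate promptly. Check once that cells spiked into a brass eluate survive your longest wait.

Include steel, pure copper and one middling brass in every run. Calculate reductions against that day's steel, then compare alloys with the reference brass. You can test this on your old data by subtracting each run's mean. If most of the wander disappears, it's a day effect, and otherwise look at coupon preparation and recovery.

Screen the twelve newcomers in duplicate on three separate days, at one exposure giving about 2 logs on the reference brass. Save time courses for the finalists.

I'd skip the RODACs, as their counting range is too narrow for ranking. Used in place of beads, they can also give far higher counts from copper surfaces, probably by rescuing injured cells that vortexing kills, so don't mix the two sets of numbers. They're useful for checking whether the beads leave live cells on the coupons.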